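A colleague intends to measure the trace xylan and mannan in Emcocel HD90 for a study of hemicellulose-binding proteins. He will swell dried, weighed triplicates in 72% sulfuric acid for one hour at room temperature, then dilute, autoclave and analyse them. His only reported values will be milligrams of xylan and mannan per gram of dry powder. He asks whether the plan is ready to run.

The plan suits its purpose. A one-hour swell leaves Emcocel partly undissolved, at least in the one batch for which there is evidence, and that matters when someone wants glucan or each sugar's share of the total. He wants neither. Ball-milling with a four-hour swell releases considerably more glucose, but the trace xylan and mannan stay roughly constant. Since he divides by weighed dry mass, missing glucose never enters his calculation. He should multiply xylose by 0.88 and mannose by 0.90, divide each by the powder's mass, and proceed with the usual hour.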